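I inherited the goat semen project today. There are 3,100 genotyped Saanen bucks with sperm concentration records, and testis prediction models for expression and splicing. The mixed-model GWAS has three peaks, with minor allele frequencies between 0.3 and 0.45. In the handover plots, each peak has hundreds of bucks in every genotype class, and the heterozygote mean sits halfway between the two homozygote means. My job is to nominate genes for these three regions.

A rushed list of the top S-PrediXcan hits would mistake linked neighbours for causal genes, so I need colocalization too. Do I also need different GWAS statistics? Male fertility within a breed can involve recessive alleles. When heterozygotes resemble one homozygote class, dosage coding loses signal, and recessive statistics make better input for both tools. Here, though, the heterozygotes fall halfway at all three peaks, with plenty of animals behind each mean. These loci act additively, and the existing scan is the right input.

I will align effect alleles with the model weights and run S-PrediXcan on the full additive statistics, applying one Bonferroni threshold to genes and another to intron clusters. Next comes coloc.abf on the same statistics, with windows sized to linkage disequilibrium in these goats. Significant genes stay if PP.H4 exceeds 0.8. I will then add each region's best colocalized variant as a covariate to see whether the peak vanishes, and plot the RNA phenotype by genotype to confirm direction. If several genes remain inseparable, I will report them together.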